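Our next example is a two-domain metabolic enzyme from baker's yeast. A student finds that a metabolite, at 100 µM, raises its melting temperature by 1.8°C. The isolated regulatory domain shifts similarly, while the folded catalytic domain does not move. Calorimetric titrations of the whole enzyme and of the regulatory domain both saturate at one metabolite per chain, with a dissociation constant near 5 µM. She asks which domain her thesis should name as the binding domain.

She should name the regulatory domain. For each construct, she subtracts the melting temperature in vehicle from that with metabolite, reports the difference with its uncertainty, and presents it beside the titrations.

When would we hesitate? We would hesitate if a small shift and its loss on truncation were all she had. A domain with exposed hydrophobic patches can pick up many molecules weakly, and an ordinary detergent can then give the same pattern. In that case, you run detergent at the compound's concentration on every construct and seek separate evidence that binding saturates. Reports on that comparison are mixed, and detergents move melting temperatures in both directions, so you would check the effect on your own protein.

But look at her calorimetry. Binding stops at one molecule per chain, and the regulatory domain alone retains the whole enzyme's affinity. Loose association over a surface does not behave that way. She already has independent evidence of a site, and specific ligands are quite capable of giving small shifts. She can write the paragraph today.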